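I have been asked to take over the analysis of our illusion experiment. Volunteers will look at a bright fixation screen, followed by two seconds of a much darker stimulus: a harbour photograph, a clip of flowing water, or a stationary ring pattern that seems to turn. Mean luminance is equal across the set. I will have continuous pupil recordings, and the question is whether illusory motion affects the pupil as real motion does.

Most people would drop the first second as light reflex and average the rest. But with these displays, the categories part at roughly 330 to 500 ms. Photographs and clips keep the pupil dilating, whereas illusions make it shrink and then reopen. I would catch the reopening and mistake it for plain dilation. Averaging both seconds would separate the categories but still conceal the dip.

So I'll plot everything from onset, after subtracting the mean of fixation's last 500 ms. I'll check the windows on pilot recordings, then commit to three scores: the fitted slope from 400 to 650 ms, the final-second mean and the overall mean. A negative slope will expose constriction.

The dip's cause is unsettled, and contrast or fine detail could explain it. I'll therefore interleave rings reordered to cancel the illusion, matched in luminance, contrast and spatial frequency, and gather motion ratings afterwards. Equal dips will mean image properties. I'll argue for a perceptual contribution only if the controls fail to reproduce the dip and it follows each observer's ratings.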